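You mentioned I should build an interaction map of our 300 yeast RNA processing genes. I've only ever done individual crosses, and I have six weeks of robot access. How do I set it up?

Use the synthetic genetic array method in an E-MAP design, crossing about 100 queries against all 300 genes. Strain construction is the bottleneck, so make and verify your NAT-marked MATalpha queries in an SGA background such as Y7092 before robot time starts. Take KAN-marked MATa array strains from the deletion collection, with DAmP or temperature-sensitive alleles for the many essential genes.

Array the strains in quadruplicate at 1536 density, with randomized positions and a control border. Mate for one day, select diploids for two, and sporulate for five at 22 degrees. Then select MATa haploids with canavanine and thialysine on medium lacking histidine, arginine and lysine, followed by rounds adding G418 and then both G418 and nourseothricin, allowing one to two days each. Use monosodium glutamate as the nitrogen source, because ammonium sulfate impairs drug selection.

Each round takes two to three weeks. Start with eight queries, including a neutral control and known interactors, and have an experienced user watch your first pinning. Stagger the main batches through weeks two to four, leaving the remainder for finishing and imaging.

Score photographs with SGAtools, exclude linked pairs, and check that known complexes cluster. If queries are not ready, 40 spread across complexes will still give a useful map.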